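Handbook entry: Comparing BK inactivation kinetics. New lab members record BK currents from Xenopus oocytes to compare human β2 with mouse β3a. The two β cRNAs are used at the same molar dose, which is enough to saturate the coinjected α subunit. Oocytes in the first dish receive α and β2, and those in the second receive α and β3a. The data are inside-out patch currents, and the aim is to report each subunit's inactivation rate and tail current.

Keep the equal doses and compare the two dishes directly.

1. Confirm from the injection log that each oocyte received one kind of β cRNA. Dose correction matters when these subunits compete in the same cell, where an equimolar mix looks like β2 alone. That experiment needs a 4- to 24-fold β3a excess and one fitted factor to convert injected ratios into effective ones. Here the subunits never meet, so there is no competition to correct.
2. Step each patch to +160 mV and then −160 mV in 10 µM calcium. Identical conditions let you attribute differences to the subunit.
3. Fit the decay at +160 mV with I(t) = A·exp(−t/τ) + C, where A is the decaying amplitude, τ is the inactivation time constant and C is the steady current. Including C allows for incomplete inactivation.
4. Divide the slow tail amplitude by the peak outward current, because patches contain different numbers of channels.
5. Report the mean and spread for each dish, since oocytes vary. Expect β3a to inactivate two to three times faster and β2 to leave almost no tail.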